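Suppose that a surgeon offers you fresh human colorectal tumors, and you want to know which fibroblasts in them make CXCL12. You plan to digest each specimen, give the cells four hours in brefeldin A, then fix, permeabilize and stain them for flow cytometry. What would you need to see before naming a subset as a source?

You would need more than a bright peak. Opening a cell lets the antibody in, but the antibody still binds whatever is on the outside. Brefeldin A leaves that coating in place, and an isotype control cannot tell you where a protein sits.

In digested B16-F10 mouse melanoma, CD34-low αSMA-low fibroblasts look rich in "intracellular" CXCL12, yet most of their signal is on the surface. Whether human tumors behave this way is unsettled, so begin by checking yours.

Divide every digest in two. Stain one half cold and intact, and the other after permeabilization, using the same antibody and giving each half its own background control. Then compare the halves, subset by subset.

If the intact cells are all near background, read your usual stain as usual. If a subset's signal is mostly external, sort it and run qPCR beside a known producer. Ample transcript keeps it a candidate. Until you have such evidence, write "carries surface-associated CXCL12" and leave it off your list of sources.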